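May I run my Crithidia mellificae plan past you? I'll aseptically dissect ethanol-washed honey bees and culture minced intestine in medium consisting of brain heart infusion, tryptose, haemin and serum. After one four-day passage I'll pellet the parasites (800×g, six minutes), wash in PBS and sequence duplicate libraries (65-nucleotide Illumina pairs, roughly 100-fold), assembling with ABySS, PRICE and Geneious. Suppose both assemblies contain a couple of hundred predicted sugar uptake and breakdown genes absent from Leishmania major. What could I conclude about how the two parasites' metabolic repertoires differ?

Let's put the two sides of the comparison on the board. The Leishmania major reference comes from a pure culture, whereas our assembly comes from whatever grew out of a bee intestine. Ethanol and aseptic dissection exclude surface organisms, but mincing releases the gut community, roughly a hundred million bacteria or more per bee. We then give them four days in rich medium with no antibiotics or parasite cloning. Some will grow poorly, but others, and any yeasts, can easily outpace Crithidia.

Would the spin rescue us? At 800×g many single bacteria stay suspended, but clumps, chains and attached cells pellet and survive washing. A bacterial genome is roughly a tenth the size of the parasite's, so just a few bacteria per parasite would give comparable coverage and assemble well. Bee gut bacteria such as Gilliamella and lactobacilli are rich in sugar transporters and glycosidases, so one or two genomes could supply our couple of hundred genes. They would also look convincingly like adaptation to a bee's diet.

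Does agreement between assemblies help? Both libraries come from the same culture, so both reproduce its contaminants. Our short reads will also leave many contigs whose owner is unclear, making contamination easy to mistake for horizontal transfer.

We therefore couldn't conclude that the parasites' repertoires differ in this way. Some differences may be real, but the likeliest source of most of those genes is co-cultured bacteria. We should passage with antibiotics, clone the parasite, and check purity by microscopy, plating and 16S PCR before sequencing. With existing data, we would sort contigs by coverage, composition and taxonomy, watching for bacterial operons and phosphotransferase systems. We would credit a gene to Crithidia only when read pairs, long reads or junction PCR link it to unmistakably trypanosomatid sequence, ideally in the clean culture.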